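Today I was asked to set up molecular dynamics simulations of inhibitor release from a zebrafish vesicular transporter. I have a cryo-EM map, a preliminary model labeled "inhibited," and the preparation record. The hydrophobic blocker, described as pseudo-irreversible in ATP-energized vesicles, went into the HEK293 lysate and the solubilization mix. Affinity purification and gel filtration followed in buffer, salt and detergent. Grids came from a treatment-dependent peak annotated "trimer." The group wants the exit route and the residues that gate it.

What catches my eye is that the protein last saw free blocker before the first column. "Pseudo-irreversible" describes energized vesicles and guarantees nothing in detergent. The site could be empty and the protein at rest. If I insert a ligand and pull it out, I might trace a convincing route toward the wrong side of the membrane.

So my main request is a sample dosed after purification, with 100 µM blocker in molar excess for two hours on ice. Having no gradient is no reason to skip this, since the gradient may only speed binding. A tight compound may then tolerate one drug-free sizing run and concentration. If we want a weakly bound substrate for comparison, that goes in last, at 1–10 mM for an hour on ice, and stays in.

Does the "trimer" reassure me? It shouldn't. Drug might have encouraged the transporter to latch onto a host complex, so I can infer neither three copies nor a filled pocket. I'll ask for matched traces from treated and untreated extractions, the fraction's color, a gel, and mass spectrometry searched against human proteins.

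If there is a uniform partner, I'd favor keeping it for particle alignment. We would retain the extraction dose to make the complex and rely on the later one for occupancy. I'd also want colocalization and co-immunoprecipitation before calling it biological, plus an overlay with partner-free structures in case it bends the gates.

We need grids with and without the late addition so I can compare pocket density and helix positions. Meanwhile, I'll refit the existing map from an empty resting-state model and include blocker only if I can see it.

I could be wrong about this protein. The precedent is thin, other labs' results go both ways, and some transporters keep their ligand. The paired maps are my check, and release simulations will wait for a demonstrably occupied structure.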